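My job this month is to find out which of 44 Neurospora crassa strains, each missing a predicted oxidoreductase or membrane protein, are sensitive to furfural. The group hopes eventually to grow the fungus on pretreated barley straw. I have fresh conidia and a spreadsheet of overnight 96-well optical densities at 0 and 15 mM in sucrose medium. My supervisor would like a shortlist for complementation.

I could sort the spreadsheet and pursue the worst growers, but then I would never see a strain that behaves normally in wells and falters on agar. That can happen with furfural, although the cause and frequency are unsettled. Also, 15 mM barely troubles wild type. All 44 therefore need both formats, which will let me see any disagreement myself.

First I will calibrate wild type in each at 0, 15, 30 and 60 mM, and retain a moderate and a strong dose. Everything gets equal inocula, untreated controls, concurrent wild type and three independent replicates.

On agar I must be patient, as nothing may move for a couple of days. I will log that wait, fit radial extension afterward, and divide each mutant's treated/untreated rate by the same ratio for wild type. Below one suggests sensitivity.

In wells I will read every fifteen minutes for twenty hours, keeping lag delay apart from endpoint inhibition. Anything repeatedly worse than the wild-type range, on any score, makes the shortlist. Then I will count germination at four and six hours, complement in whichever format exposed the defect, and recheck on straw.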